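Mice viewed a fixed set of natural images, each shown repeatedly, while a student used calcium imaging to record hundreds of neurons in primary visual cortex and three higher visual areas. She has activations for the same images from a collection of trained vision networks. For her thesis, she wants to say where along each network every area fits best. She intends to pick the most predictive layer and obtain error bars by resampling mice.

**1. She should assign layers with both regression and representational similarity analysis (RSA). Why is resampling insufficient?**

Resampling never varies the metric. Regression reweights units and can ignore features mice lack, whereas RSA lets those features lower the match. Both can be highly repeatable yet select different layers, and neither is known to be correct.

**2. How does she obtain the two sets of assignments?**

She fits cross-validated ridge models from each layer's activations, averaged over time where applicable, to each neuron. She divides the squared held-out correlation by the product of the measured and predicted responses' reliabilities, then takes the median best layer per area and mouse.

For RSA, which needs populations and cannot check single neurons, she computes one minus the Pearson correlation between patterns for every image pair, in each layer and each mouse's area. The layer with the highest Spearman correlation to the area's dissimilarities wins and is scored on held-out images. Each mouse's correlation with the others' average dissimilarities estimates the ceiling.

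Keeping only networks that outpredict a baseline such as Gabor filters, she converts winners to depth, (index − 1)/(number of layers − 1), and averages across mice.

**3. How does she decide what to claim?**

She correlates depths between metrics across network-area pairs, and within each metric between halves of her mice. Low split-half agreement signals noise. High split-half agreement with much lower agreement between metrics signals metric dependence, which more mice probably won't cure. The evidence for this gap comes from human auditory fMRI, so she must measure it here.

For each metric, she tests area differences with paired signed-rank tests across networks and checks that the ordering vanishes with weights permuted within layers. She plots primary against higher-area depth, one point per network, with the metrics side by side. Disputed layers are labeled by metric. Her thesis claims only what survives both, perhaps just an ordering, and even that does not demonstrate shared computation.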